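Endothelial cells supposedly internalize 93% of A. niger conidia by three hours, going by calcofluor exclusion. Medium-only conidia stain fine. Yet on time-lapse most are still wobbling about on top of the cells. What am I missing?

I would believe the time-lapse. Conidia cultured with cells can stain weakly while still outside them, so medium-only controls, even time-matched ones, can greatly inflate uptake. This happens with A. fumigatus on epithelial cells and probably explains your result, though the cause is uncertain.

- Cell-derived material or serum may coat the conidia or interfere with the dye. Keep serum constant, try washing and staining in buffer, and change labels if they remain dim.
- Conidia on cells may swell less than your controls. Dormant, melanized conidia stain weakly, so compare diameters, though stage-matched thresholds may not separate inside from outside.
- Some may sit in membrane pockets with poor dye access, although freely wobbling ones should be accessible. A membrane marker and confocal stacks will reveal this.

The quickest test is to add calcofluor, at about 10 µg/mL for five to ten minutes, during imaging at three hours. Then flush gently. Any dark conidium that washes away was a false positive for uptake. In parallel, stain conidia incubated in filtered coculture supernatant. If those are dim too, cell contact is unnecessary and a soluble factor is implicated.

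For the next run, use prelabelled conidia, fix, and label membranes with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes). Score only conidia fully enclosed in confocal z-stacks as internal, since single planes overcount. For higher throughput, biotinylate the conidia and detect external ones with fluorescent streptavidin on ice, without permeabilization, validating against the stacks. Include cells treated with about 1 µM cytochalasin D, which should sharply reduce real uptake, and check its effect on conidia alone. Count conidia per cell before and after washing as well, because losing loosely attached ones can make a small internalized minority look like 93%.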